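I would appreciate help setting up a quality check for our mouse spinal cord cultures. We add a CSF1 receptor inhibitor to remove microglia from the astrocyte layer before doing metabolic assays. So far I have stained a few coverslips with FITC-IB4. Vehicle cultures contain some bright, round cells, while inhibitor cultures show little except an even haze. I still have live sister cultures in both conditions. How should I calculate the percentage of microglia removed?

Base that percentage on an Iba1 count. On an astrocyte layer, IB4 may show the round, activated microglia and leave branched ones lost in the haze. You could be underestimating the starting population and overlooking survivors, so an apparently clean culture might still contain many microglia. Relaxing the threshold would pick up the haze as well.

This behavior is known from qualitative staining of rat cortical cultures, and it may differ in mouse spinal cord. The plan therefore includes a check.

1. Fix both conditions with 4% paraformaldehyde for 25 minutes. Follow with 0.1% Triton X-100 and a two-hour block in 2% donkey serum.
2. Titrate rabbit anti-Iba1 on vehicle coverslips, beginning at 1:800, until slender processes are distinct. Then incubate all the coverslips in one batch overnight at 4°C.
3. Detect the antibody with a one-hour Cy5 secondary incubation. Add a nuclear stain and FITC-IB4, keeping calcium in the lectin buffer.
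4. Collect at least ten random fields per culture with unchanged settings, and take more if survivors are rare. Keep the lectin channel off while selecting them.
5. Count each nucleus enclosed by an Iba1-positive body, even if the cell has no visible lectin signal. Express the result per square millimeter.
6. For each set of sisters, calculate percent depletion as 100 × (1 − inhibitor density / vehicle density).
7. Tally round, IB4-bright cells separately, with fixed size and intensity cutoffs established on coded images scored by hand. Report them as a fraction of the Iba1 total.
8. Have someone mark the microglia in vehicle images using lectin alone, judging against adjacent astrocytes. Overlay Iba1 and work out the proportion found among round cells and among branched cells.

You can return to IB4 alone for routine checks if it matches Iba1 in your cultures, including the depleted ones. Merely showing that every green cell is Iba1-positive would leave the missed cells untested.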